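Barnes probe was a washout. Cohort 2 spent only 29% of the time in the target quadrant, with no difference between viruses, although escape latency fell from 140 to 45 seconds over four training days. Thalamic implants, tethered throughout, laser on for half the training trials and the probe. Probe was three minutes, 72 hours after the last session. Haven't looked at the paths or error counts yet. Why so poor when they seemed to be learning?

My best bet is that they learned to escape without learning the location. Mice can cut their latency greatly by hesitating less and checking holes in sequence, which would leave probe performance near the 25% chance level.

Look at the paths first, classifying the last training day's trials as direct, serial or random and counting errors before the first target visit. Mostly serial paths with flat errors would support this. In that case, add large distal cues, rotate and clean the maze between trials, and train until primary errors fall, often another two or three days.

If late training paths were direct, score the first 30 to 60 seconds of the probe. Mice often abandon an empty target, so three minutes can dilute a real preference. If even the early search is poor, suspect forgetting over 72 hours. A 60 to 90 second probe at 24 hours addresses both.

Also compare laser-on and laser-off training trials, since light could distract both virus groups, and shield the ferrules if so. Check that the cord reaches every hole without pulling. If performance stays poor, run untethered implanted mice alongside unoperated ones to separate tether effects from thalamic damage. Until controls show a spatial preference, the lack of a virus difference tells you little.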